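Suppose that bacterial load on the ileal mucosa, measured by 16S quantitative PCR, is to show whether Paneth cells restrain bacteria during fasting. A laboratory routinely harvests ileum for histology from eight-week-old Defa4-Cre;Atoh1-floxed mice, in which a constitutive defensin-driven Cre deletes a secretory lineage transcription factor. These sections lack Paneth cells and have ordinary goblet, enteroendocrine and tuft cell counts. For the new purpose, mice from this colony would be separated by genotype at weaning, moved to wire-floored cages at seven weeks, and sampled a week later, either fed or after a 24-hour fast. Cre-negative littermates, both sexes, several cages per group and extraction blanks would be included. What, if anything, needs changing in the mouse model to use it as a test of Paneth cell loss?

For a difference in mucosal 16S signal to reflect Paneth cells, the bacteria must first encounter an epithelium that lacks those cells but retains its other defenses. Deleting Atoh1 could remove all secretory lineages if Cre were active in stem cells, and the resulting mucus defect would itself alter bacterial attachment. Your ordinary goblet, enteroendocrine and tuft cell counts argue against that. Conversely, a defensin-driven Cre might act too late to eliminate Paneth cells, or unrecombined cells might replace them. Your sections show that they are absent in the same tissue and colony, at the age you will sample.

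Next comes the supply of bacteria reaching that surface. Fasting mice can keep reseeding the ileum by eating feces and bedding. Wire floors limit this, and although they cannot prevent all coprophagy, every group has the same housing and a week to adjust. Sharing cages could blur a genotype effect, which separation at weaning avoids, while littermates provide a common starting community and several cages keep one cage's drift from posing as an effect.

Because the deletion is constitutive, the mutants may already carry a different load or community before fasting. The fed groups measure the baseline load, so you can ask whether fasting changes it differently in the two genotypes. That tests the consequences of sustained Paneth cell absence, including any acting through the community. An inducible model would be needed for a claim about acute removal, but your question does not require one, and induction would add its own disturbance.

Finally, bacteria may starve, be shed or be killed while leaving amplifiable DNA. General effects of an empty gut also occur in the fasted controls, and counting DNA rather than live cells is a limit of the assay that another mouse would not remove. Your extraction blanks will show whether fasted samples approach reagent background.

Nothing in the mouse model needs changing. Go ahead as planned, and read the result from the interaction between genotype and feeding, with cage as the unit of replication.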